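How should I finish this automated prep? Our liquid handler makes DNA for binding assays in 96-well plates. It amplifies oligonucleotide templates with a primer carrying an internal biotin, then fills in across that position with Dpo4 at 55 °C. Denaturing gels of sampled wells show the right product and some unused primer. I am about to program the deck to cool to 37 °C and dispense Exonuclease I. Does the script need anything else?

Yes, insert a silica-plate cleanup straight after the 55 °C step to remove polymerase and dNTPs. Add magnesium-containing buffer to the eluates, then dispense the exonuclease.

As scripted, cooling lets spare primers pair through short matches while Dpo4 is still working. It can extend them into double-stranded dimers before they are digested, and Exonuclease I only attacks single strands. Dispense directly only when PCR leaves no detectable primer. The evidence for this is limited and qualitative, so compare a few wells before and after digestion for new short bands.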